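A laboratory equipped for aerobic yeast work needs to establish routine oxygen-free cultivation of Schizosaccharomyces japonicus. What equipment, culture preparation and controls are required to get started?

An anaerobic jar with sachets is the simplest start, since S. japonicus grows without oxygen and tolerates handling in air.

1. Obtain two gas-tight jars, matching oxygen-absorbing, CO2-generating sachets and redox indicator strips. An existing 30 °C incubator will do for YES cultures.
2. Begin with a prototrophic wild type on YES. Sterol supplementation is not needed. EMM can support good anaerobic growth at 37 °C, but results vary between laboratories for unknown reasons, so pilot it at your intended temperature. If it fails, keep to YES or use buffered, supplemented yeast nitrogen base.
3. Hold plates and loosely capped broth anaerobically for 24 to 48 hours beforehand to remove dissolved oxygen.
4. Inoculate log-phase cells from an anaerobic preculture in the same medium at OD600 0.05 to 0.1 and close the jar promptly with a fresh sachet. Allow one to three days for broth and three to five for plates, using a separate jar for each time point.
5. Include an indicator, uninoculated medium, an anaerobic YES positive control and a parallel aerobic culture in every run.
6. Validate the system with Saccharomyces cerevisiae in defined medium, with and without ergosterol (10 mg/L) and Tween 80 (420 mg/L). Only the supplemented culture should keep growing. Use two or three passages, since stored lipids support several divisions.

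For repeated liquid sampling, use nitrogen-sparged serum bottles with butyl stoppers. Keep them no more than a third full and vent them regularly, because fermentation builds pressure.

For strictly oxygen-free transfers or lipid studies, use a chamber with a palladium catalyst and oxygen monitor, and bring plasticware in two days early, as it releases oxygen.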